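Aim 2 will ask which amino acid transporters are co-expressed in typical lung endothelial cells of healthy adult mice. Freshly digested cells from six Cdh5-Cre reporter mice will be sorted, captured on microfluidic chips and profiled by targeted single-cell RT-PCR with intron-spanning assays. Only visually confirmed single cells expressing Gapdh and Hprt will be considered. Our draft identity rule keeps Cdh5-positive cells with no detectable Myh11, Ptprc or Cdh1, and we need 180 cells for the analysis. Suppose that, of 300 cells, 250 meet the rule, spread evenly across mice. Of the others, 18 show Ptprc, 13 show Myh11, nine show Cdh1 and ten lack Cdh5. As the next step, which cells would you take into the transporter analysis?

Your rule retains 250 of 300 cells, about 83%, which is roughly 42 per mouse and 70 more than you need. The question is whether the 50 exclusions remove something that belongs in a description of typical lung endothelium.

The 18 Ptprc, 13 Myh11 and nine Cdh1 cells carry markers of leukocytes, smooth muscle and epithelium, all close neighbours in a lung digest. They could be sorting contaminants, cells with attached fragments, or endothelial cells with stray RNA. Cdh5-Cre can also label blood lineages, so the reporter doesn't settle their identity. Visual inspection cannot exclude all of these, and foreign transcripts could create false transporter co-expression.

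Might some be real endothelial cells with mixed identities? Possibly, and that would matter if you were studying transitions or injury. In healthy adults, with each group making up only 3 to 6% of cells, losing them is unlikely to distort the common patterns. The ten lacking Cdh5 may include detection failures, but recovering so few would add little and weaken your definition.

As for the retained cells, intron-spanning assays make genomic DNA an unlikely source of signal, and the even spread means no single mouse dominates. Requiring Gapdh and Hprt may favour cells with more RNA, but that is a reasonable price when failed detection would otherwise obscure co-expression. The population will probably include several endothelial subtypes, mostly capillary, which is consistent with your aim.

I would take all 250 qualifying cells into the transporter analysis, keep the rule as drafted, and leave out the other 50. There is no reason to trim to 180, since the extra cells improve your estimates. My one precaution is to confirm that the main co-expression patterns recur across mice, because the six animals are your biological replicates. I am confident that this is the right set for the question you are asking in Aim 2.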